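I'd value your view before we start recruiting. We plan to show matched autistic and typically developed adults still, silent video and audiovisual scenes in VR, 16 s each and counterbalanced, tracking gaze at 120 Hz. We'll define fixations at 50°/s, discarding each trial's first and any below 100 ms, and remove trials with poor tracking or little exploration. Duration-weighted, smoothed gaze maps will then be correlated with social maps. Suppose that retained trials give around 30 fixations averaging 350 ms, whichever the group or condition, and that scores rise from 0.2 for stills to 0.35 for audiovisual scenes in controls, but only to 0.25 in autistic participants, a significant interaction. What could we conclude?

A participant entering each scene has 16 seconds to orient, find what is interesting and decide where to linger. If motion and sound made one group freeze or scan hurriedly, its maps could become sparser or noisier, changing the correlations without any change in social interest. That would need a group difference in sampling that varied with condition. You have about 30 fixations of 350 ms throughout, or roughly 10.5 seconds of gaze per trial, so fixation number and duration do not explain the interaction.

Someone who finds the sound overwhelming might instead stop exploring or shift the headset, and lose that trial to your filters. The retained trials would then underrepresent their most difficult moments. Losses would have to be substantial and uneven to produce a 0.10 difference in gain, and removing disengaged trials would more probably narrow the gap. Report exclusions by group and condition, but I see no reason to assume that they drive the result. Counterbalancing likewise spreads fatigue and familiarity across conditions.

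You could conclude that adding motion and sound draws gaze towards social information more strongly in typically developed adults than in autistic adults. Taking both groups to start at 0.2, the gains are 0.15 and 0.05, so the group difference depends on viewing conditions and would be missed with stills alone. It reflects where people look, given their similar fixation counts and durations. The silent-video contrasts will show how much emerges with motion and how much with added sound. Because those additions both increase sensory load and make people more conspicuous, the result would be consistent with a load explanation without singling it out.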